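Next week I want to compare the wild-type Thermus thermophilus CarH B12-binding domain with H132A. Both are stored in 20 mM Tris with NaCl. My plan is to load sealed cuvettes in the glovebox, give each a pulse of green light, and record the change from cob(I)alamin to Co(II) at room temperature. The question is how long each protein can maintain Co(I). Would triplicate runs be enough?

Running triplicates in the storage buffer is the natural choice, but it would give you a precise underestimate of how long Co(I) can last. Both of these proteins lose it faster in Tris than in phosphate under anaerobic conditions. In Tris, the wild type converts completely in about an hour at room temperature. Good reproducibility would not justify assigning that timescale solely to the protein or to residual oxygen.

Move both into phosphate before they see light. The effect is established for your two constructs, so you need no pilot comparison. Try 50 mM sodium phosphate with 100 mM NaCl at pH 7.5, which is a starting point rather than a tuned formulation. Make the exchange thorough, degas, and seal the cuvettes in the box.

After identical pulses, monitor Co(I) at 388 nm and Co(II) at 475 nm. Allow extra instrument time, since the decay will continue at a slower pace. List buffer, concentration, pH and temperature with each half-life, and run your triplicates with both proteins in the same phosphate batch.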